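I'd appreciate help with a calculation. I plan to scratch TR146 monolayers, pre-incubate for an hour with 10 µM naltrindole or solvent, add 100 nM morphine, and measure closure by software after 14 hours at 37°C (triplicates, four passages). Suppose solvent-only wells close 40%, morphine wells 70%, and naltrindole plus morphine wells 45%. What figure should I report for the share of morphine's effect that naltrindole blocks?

The calculation uses solvent-only closure as the baseline for both morphine groups, so it assumes that naltrindole does nothing by itself. At 10 µM that deserves thought, because this fairly lipophilic compound can slow cell growth at concentrations in the tens of micromolar. If naltrindole alone gave 30% closure, morphine would still be adding 15 points in its presence, and the blockade would be only 50%.

However, that would require morphine to keep half its effect against a hundredfold excess of an antagonist that binds opioid receptors very well. You would expect essentially complete receptor blockade here, so the combination wells should sit close to wherever naltrindole alone would put them. They close 45%, slightly above solvent, which argues against appreciable toxicity or impaired movement. Fourteen hours also gives a mild slowing of division little time to matter. Naltrindole-only wells would be a cheap confirmation, and I would expect them to close roughly 40 to 45%.

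The same high concentration does limit what you can say about the receptor. Naltrindole is delta-selective at low nanomolar concentrations, but at 10 µM it also occupies mu and kappa receptors. That leaves the arithmetic intact, although assigning the effect to delta receptors would need a much lower dose or other selective antagonists.

Report about 83%. Morphine adds 30 percentage points of closure (70 minus 40), and naltrindole removes 25 of them (70 minus 45), giving 25/30. Calculate this within each passage to get its uncertainty, since the remaining five points may be indistinguishable from complete blockade. I would write that 10 µM naltrindole reduced the morphine-induced increase in closure by about 83%, relative to the solvent baseline.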